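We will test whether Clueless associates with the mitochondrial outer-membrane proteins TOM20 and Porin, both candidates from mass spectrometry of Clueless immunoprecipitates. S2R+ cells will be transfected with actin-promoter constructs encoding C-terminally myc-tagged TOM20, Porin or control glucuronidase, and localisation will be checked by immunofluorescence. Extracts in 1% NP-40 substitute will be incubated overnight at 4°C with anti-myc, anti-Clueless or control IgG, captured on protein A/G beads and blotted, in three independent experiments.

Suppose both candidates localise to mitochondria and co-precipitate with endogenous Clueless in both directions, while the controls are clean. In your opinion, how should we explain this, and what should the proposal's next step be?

Co-immunoprecipitation recovers proteins that stay together through lysis and washing, whether they touch directly or share a complex. NP-40 substitute at 1% dissolves the outer membrane while preserving many protein contacts. The glucuronidase and IgG controls cover sticking to the tag, antibodies and beads, and reciprocal recovery shows that the result does not depend on one precipitating antibody.

Actin-promoter expression raises the question of whether excess TOM20 or Porin creates an association that would otherwise be absent. For that to explain the result, the association would have to depend on the added protein. However, both candidates were first found in Clueless immunoprecipitates, before these constructs entered the work. Clueless is also endogenous here, and both tagged proteins reach mitochondria. Overexpression may increase the amount recovered, but it is an unlikely origin of the association.

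I would therefore explain the result as Clueless associating with TOM20 and Porin, directly or through partners, most plausibly at the cytosolic face of the outer membrane. The two could belong to the same Clueless complex or to separate ones.

The proposal should next ask what these associations do. Deplete TOM20 and Porin individually by RNAi, then measure how much Clueless fractionates with mitochondria and whether it still co-precipitates with the remaining partner. This tests whether either protein recruits Clueless to the organelle and whether one association depends on the other.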